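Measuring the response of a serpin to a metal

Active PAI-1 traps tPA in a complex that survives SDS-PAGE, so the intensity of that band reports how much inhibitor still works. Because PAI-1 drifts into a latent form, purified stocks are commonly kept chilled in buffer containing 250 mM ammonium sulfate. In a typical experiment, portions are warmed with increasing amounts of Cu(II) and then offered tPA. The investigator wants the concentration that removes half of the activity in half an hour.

A copper midpoint for PAI-1 depends strongly on the salt in which it is measured. It lies near 150 µM in 100 mM ammonium sulfate but beyond 1000 µM in 250 mM. Carrying the storage buffer into the reaction therefore hides much of the effect under study.

Two buffers are needed. The protein waits in cold, high-salt buffer and is exchanged or diluted, at the last moment, to 4 µM in 50 mM MOPS, 100 mM ammonium sulfate, pH 7.4. A slight dilution cannot be assumed to suffice. Samples then spend 30 minutes at 37 °C with zero or 5–1000 µM CuSO₄, using solutions already corrected for the acidity of copper.

Equimolar tPA is added, and the complex is measured on a non-reducing gel. The remaining fraction is the background-subtracted band with copper divided by the corresponding band from an equally incubated sample without it. The midpoint is where this fraction crosses 0.5 on a log concentration axis.

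The quoted midpoints are provisional. A parallel series in each buffer checks them for a given preparation.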